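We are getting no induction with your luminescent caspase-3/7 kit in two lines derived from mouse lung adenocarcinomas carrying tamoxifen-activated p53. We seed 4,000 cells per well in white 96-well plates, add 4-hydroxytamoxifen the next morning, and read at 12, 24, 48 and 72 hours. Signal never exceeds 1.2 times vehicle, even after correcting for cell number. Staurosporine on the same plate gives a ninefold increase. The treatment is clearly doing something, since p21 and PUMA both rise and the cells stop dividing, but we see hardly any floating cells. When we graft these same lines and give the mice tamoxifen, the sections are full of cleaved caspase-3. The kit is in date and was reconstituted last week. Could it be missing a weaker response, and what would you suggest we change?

The kit is very unlikely to be missing much. Your ninefold staurosporine response shows that the reagent and the cells' caspases work, though not that the culture permits p53-driven death, and the lack of floaters agrees with the readings. Most likely, the monolayer is the problem. Mouse lung tumor cells can respond to p53 with arrest alone on plastic, yet both arrest and die in 3D matrix or a tumor. This doesn't hold for every line, so compare formats in yours.

I would change the culture conditions first.

1. Embed about 5,000 cells per well of a chambered coverslip in cold 3:2 Matrigel and medium, set at 37°C and cover with medium. After 48 hours, add 100 nM 4-hydroxytamoxifen or vehicle, refreshing daily, with monolayers and cells lacking the switch alongside. After 72 hours of treatment, stain intact gels with calcein AM and ethidium homodimer, since extraction may lose dead cells, and fix parallel gels for cleaved caspase-3. Both death and caspase staining should rise over vehicle, beyond just the centers of large colonies. Spheroids in ultra-low-attachment plates are another option, but shake well and confirm complete lysis before reading with the kit.
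2. If that fails, compare vehicle and 4-hydroxytamoxifen in your usual medium, 0.5% serum, low glucose (about 1 mM) and 1% oxygen if available. Read at 24 and 48 hours, normalizing to cell number in parallel wells. You are looking for a p53-dependent increase over each stress alone.
3. PUMA can rise without overcoming survival proteins, so add navitoclax at 0.1 to 1 µM, with and without 4-hydroxytamoxifen. Killing by the combination would indicate that p53 primes the cells but BCL-2 or BCL-xL holds them back. If it does nothing, try an MCL-1 inhibitor.

The second possibility is that the graft signal depends on the host, through immune attack or cytokines such as TNF, or comes partly from stromal cells. Co-stain existing sections for cleaved caspase-3 and a tumor marker, and compare them with vehicle-treated grafts. Death concentrated far from vessels suggests metabolic stress, whereas death beside leukocyte infiltrates suggests a host contribution. Grafts lacking the switchable p53 would control for tamoxifen itself.

A small, scattered apoptotic fraction can escape any bulk snapshot assay. To settle that, image one plate over 72 hours with a fluorescent caspase substrate or a dead-cell dye. More cells or more reagent are unlikely to improve your fold change.

If death appears only in 3D, report both formats. If none of these conditions produces death, report arrest as the culture phenotype, assess its durability by washout and colony formation, and measure apoptosis in the grafts or short-term tumor slices.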